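Rarity maps are meant to locate concentrations of narrowly distributed species, and do so by weighting each species by the inverse of its range. However, a species that has seldom been collected also has a small recorded range. Places where collectors have worked can therefore emerge as false hotspots.

Yeast screens seek mutants that commit to division early by measuring how little volume young cells add beforehand. Slowly growing cells add little even when their timing is normal, and are wrongly picked out. Either index can be driven to an extreme by something it was never intended to measure.

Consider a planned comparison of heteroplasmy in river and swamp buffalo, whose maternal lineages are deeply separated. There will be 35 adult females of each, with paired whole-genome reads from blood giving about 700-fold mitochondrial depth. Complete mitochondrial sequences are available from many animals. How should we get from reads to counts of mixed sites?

Counting requires a template, and a single template may suit one group better. Poor fit could then be scored as the trait itself, as sparse collecting is scored as rarity and slow growth as haste. In donkeys, the lineage farther from the reference gains apparent heteroplasmy despite depth and strict filtering. A river reference might thus make swamp buffalo look falsely heteroplasmic, although this needs checking.

To avoid such inflation, count each animal against its own lineage. Assign lineages from a preliminary coding-region tree and select a gap-free reference near each root. Map everyone to both, requiring mapping quality above 30, base quality of at least 20 and a minor allele fraction of at least 0.15. Higher counts on the opposite reference in both groups would indicate bias. Filter and compare using only the matched alignments.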